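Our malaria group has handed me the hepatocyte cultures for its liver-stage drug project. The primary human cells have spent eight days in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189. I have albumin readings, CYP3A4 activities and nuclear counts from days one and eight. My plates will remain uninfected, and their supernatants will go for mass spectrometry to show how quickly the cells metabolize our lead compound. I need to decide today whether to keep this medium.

I remember that this recipe causes trouble when the readout is Plasmodium falciparum growth. It keeps hepatocytes differentiated yet tends to support schizont numbers and size poorly, although three of its ingredients help individually. For that work, I would choose additives singly by their effects on the parasite and require any mixture to beat both the base and its best ingredient.

That concern depends on using the condition of the host as a stand-in for the performance of a parasite. These plates will never contain one. I am measuring hepatocyte function itself, which is what the cocktail was developed to preserve, so the usual host measurements are the right grounds for my decision.

I will compare day eight with day one, normalizing albumin and CYP3A4 activity to cell number. If they meet our normal acceptance criteria, the medium stays. Then I will add the lead, sample over time, and calculate clearance from the loss of parent compound, with a reference substrate and cell-free wells alongside. There is no reason to take the recipe apart.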